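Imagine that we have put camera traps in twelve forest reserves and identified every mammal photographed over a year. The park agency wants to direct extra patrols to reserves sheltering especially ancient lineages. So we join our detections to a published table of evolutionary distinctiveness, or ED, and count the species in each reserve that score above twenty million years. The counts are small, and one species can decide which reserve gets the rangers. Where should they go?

A published ED table often mixes values calculated from a phylogeny with values imputed for species that were missing from it. The calculated ones can survive better sampling quite well. The imputed ones carry the habits of their method. Give an animal its family's average, and expect to overshoot by more than a third. Give it a share of its relatives' ED, and you may lose up to half. Our simple count could send rangers to the wrong forest.

So trace the origin of each score, including the low ones. Then take a dated mammal tree, keep its molecular relationships fixed, and sample many complete versions with missing species placed inside their genera or families. Along each root-to-tip path, divide every branch length by its number of descendant species and add the pieces. Take each species' median, and only then select the animals we photographed and recount.

Without those trees, an imputed species needs independent dating evidence or stays unresolved. And because labs get differing results, plot old against new values to see whether the pattern holds for your mammals.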